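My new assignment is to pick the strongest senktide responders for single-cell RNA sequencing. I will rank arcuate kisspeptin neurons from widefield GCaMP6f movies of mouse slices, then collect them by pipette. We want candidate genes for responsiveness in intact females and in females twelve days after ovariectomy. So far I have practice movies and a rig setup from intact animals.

I cannot rank cells whose peaks all hit the camera's ceiling. Ovariectomy can multiply resting brightness severalfold here, despite constitutive expression, apparently equal indicator protein and no additional baseline events. That evidence is narrow, so I will test illumination with my strongest senktide dose in both groups before collecting anything. If no shared setting works, I will keep exposure and gain fixed and match baselines using the lamp, initially placing the 90th intensity percentile below about 30% of full scale. Then I will log power and confirm that peaks remain unclipped.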